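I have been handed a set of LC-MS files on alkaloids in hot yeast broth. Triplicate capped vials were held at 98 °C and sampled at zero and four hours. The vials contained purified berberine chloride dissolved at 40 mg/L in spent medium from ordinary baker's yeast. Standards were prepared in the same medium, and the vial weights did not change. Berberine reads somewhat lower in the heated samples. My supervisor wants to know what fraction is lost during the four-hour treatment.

The natural first move is to divide the heated concentration by the unheated one and call the shortfall loss. Is there any reason to hold back here?

There would be if the heat were making berberine from canadine. Canadine vanishes early in that oxidation, while berberine can keep forming for a day or more, probably from partly oxidized intermediates. A gap at four hours is then often recoverable, and I would have to keep heating until the product leveled off.

These vials, however, began with purified berberine, and ordinary baker's yeast supplies no canadine. The alkaloid was already in its final oxidized form, so no precursor is waiting to replenish it. Heating for 36 hours would only answer a different question.

I will therefore calculate fractional loss as 1 − (mean at four hours/mean at zero hours), with uncertainty from the triplicates. If the drop exceeds replicate error, I will report it as berberine lost from solution during treatment. Otherwise, I will report that no loss was resolved. The existing files are enough.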